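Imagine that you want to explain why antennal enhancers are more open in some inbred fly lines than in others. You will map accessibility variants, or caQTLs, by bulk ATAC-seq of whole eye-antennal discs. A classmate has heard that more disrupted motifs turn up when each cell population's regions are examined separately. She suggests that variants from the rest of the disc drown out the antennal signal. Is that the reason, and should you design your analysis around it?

Your classmate is right about the effect. In this disc, in one inbred panel at any rate, testing within each population's regions yields dozens of motifs that pooling misses. Her explanation may be right too, but it has not been demonstrated. You are also giving thousands of redundant motifs repeated chances to pass against different controls, which could account for some of the gain. So we need a design that works without assuming the cause.

Begin with the ordinary comparison of caQTLs and control SNPs over all peaks. Next, take a separate single-cell ATAC atlas and use cisTopic to find topics, meaning groups of regions that are accessible together. Binarize at 0.985 to get your region sets. For controls, randomly draw 40,000 SNPs from across those sets, all with an accessibility association FDR above 0.95.

Score both alleles with Cluster-Buster, and count a motif as changed if its score rises or falls by more than 3. In each set, compare the frequency of changes in caQTLs and controls by Fisher's exact test. Here is the part to underline: antennal caQTLs get controls from the same antennal set. Otherwise, motifs that are simply common there can look enriched. Correct over all combinations of motif and set, and merge similar motifs into families.

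Now ask whether arbitrary sets would do as well. Retain one caQTL per peak, rerun both analyses with one cutoff and control pool, still matching controls to sets, and count the families found only within sets. Repeat for about 100 shuffles of peaks among sets. Each peak carries its caQTL and controls along, and set sizes and caQTL counts stay similar. Unless the real sets clearly win, report the pooled result and make no cell-type claim for the extras.

So yes, plan on both analyses, and take the surviving antennal candidates to binding or perturbation experiments.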